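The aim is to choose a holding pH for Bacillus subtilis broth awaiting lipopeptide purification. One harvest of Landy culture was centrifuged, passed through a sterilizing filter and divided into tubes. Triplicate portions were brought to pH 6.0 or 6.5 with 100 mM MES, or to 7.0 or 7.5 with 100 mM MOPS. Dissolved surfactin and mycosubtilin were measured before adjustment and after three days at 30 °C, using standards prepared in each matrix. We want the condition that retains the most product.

We will calculate retention as 100 × final concentration ÷ initial concentration, correct for dilution, and compare conditions by one-way analysis of variance for each compound. Pairing MES with MOPS is a problem in growing cultures, where 100 mM MES can suppress lipopeptide synthesis and make low pH seem unfavorable. This broth was filtered before either buffer was added, so no producing cells remained to be affected. The existing tubes therefore answer the question, and we will recommend the buffer and pH combination with the best retention, reporting confidence intervals.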